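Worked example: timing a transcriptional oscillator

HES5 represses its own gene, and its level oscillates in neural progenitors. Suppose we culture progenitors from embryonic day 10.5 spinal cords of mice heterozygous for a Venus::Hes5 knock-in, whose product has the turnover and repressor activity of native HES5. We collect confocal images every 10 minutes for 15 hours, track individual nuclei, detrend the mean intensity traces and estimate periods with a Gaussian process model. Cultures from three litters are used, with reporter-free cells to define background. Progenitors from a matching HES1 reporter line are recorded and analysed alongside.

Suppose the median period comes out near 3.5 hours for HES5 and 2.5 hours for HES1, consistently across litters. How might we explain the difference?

The reporter is heterozygous, so only about half of the HES5 in each nucleus carries Venus. Because HES5 controls its own production, we should ask whether this mixture could alter the timing. It could if the fusion were more stable or a weaker repressor, since the period would then depend on the tagged fraction. Here, however, it has native turnover and repressor activity. Both alleles respond to the same combined pool of repressor, and the tagged protein reports the rhythm of that pool. Labelling one allele roughly halves the brightness, but gives no reason to expect an hour's shift in period.

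We can therefore treat the difference as biological. Recordings of 15 hours cover about four HES5 cycles and six HES1 cycles, with 21 and 15 images per cycle, and the result is consistent across litters.

In a negative feedback oscillator, the period depends on the delay between starting transcription and producing active nuclear repressor, and on how long the mRNA and protein take to disappear. Protein accumulates, shuts off its gene, and must then decay before transcription resumes. Longer delays or slower clearance lengthen the cycle.

The leading explanation is slower clearance of HES5. Its protein half-life is roughly 80–90 minutes, compared with roughly 20–25 minutes for HES1, so repression should take longer to lift. The period need not increase fourfold, because transcription, processing, translation and mRNA decay account for much of each cycle. Differences in those steps could also contribute.

To apportion the extra hour, we would measure protein and mRNA half-lives in these progenitors and put them into a delayed feedback model. The finding itself is that HES5 cycles about 40% longer than HES1, as expected for a feedback loop that resets more slowly.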